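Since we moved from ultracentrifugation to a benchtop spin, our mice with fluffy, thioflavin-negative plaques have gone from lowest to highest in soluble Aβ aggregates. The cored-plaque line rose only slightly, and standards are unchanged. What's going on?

Most likely, the benchtop spin is leaving behind aggregates that the ultracentrifuge used to pellet. Diffuse, thioflavin-negative deposits are loosely packed and probably break up during homogenisation into particles that stay suspended at 16,000 g but sediment at 100,000 g. Dense cores mostly pellet under either condition, which would explain the small rise in your other line. "Soluble" is defined by the spin, so you are now measuring a different pool, and the higher signal is not evidence of more small oligomers.

To check, split a benchtop supernatant from each line. Keep half on ice and spin the rest at 100,000 g for an hour at 4°C, then assay both alongside the resuspended pellet. If I'm right, the old ranking will return and the lost signal will be in the pellet. Confirm pellet Aβ by extracting a portion in 5 M guanidine and diluting it into a total Aβ ELISA, since guanidine destroys the aggregate signal.

The other possibility is carryover from the softer benchtop pellet. If a second benchtop spin removes the excess, adopt two spins and take only the upper two thirds. If neither spin removes it, compare dilution series and check whether homogenisation changed too.

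For continuity with your earlier data, return to ultracentrifugation. Otherwise, treat the extracts as suspensions, keeping homogenisation constant and mixing as you dispense. Report them as low-speed supernatants, stating the force and time, and don't pool the two datasets.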